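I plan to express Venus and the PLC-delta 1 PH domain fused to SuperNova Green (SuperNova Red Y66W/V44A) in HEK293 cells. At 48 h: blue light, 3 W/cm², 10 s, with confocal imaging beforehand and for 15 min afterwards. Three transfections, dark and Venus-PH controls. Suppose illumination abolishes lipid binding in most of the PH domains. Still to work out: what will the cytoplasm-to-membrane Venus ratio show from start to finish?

Taking the construct as a single Venus–PH–SuperNova Green fusion, Venus follows the PH domain. Initially, binding to PI(4,5)P2 concentrates it at the plasma membrane, with rapid exchange through a smaller cytoplasmic concentration.

Illumination destroys binding while leaving Venus attached. Released protein diffuses through the cytoplasm within seconds. Some may enter the nucleus or remain crosslinked at the membrane, but these fractions should only temper the change. Undamaged domains remain able to bind, leaving a faint rim.

Venus could also be bleached by the light or nearby reactive oxygen species. Uniform loss cancels in the ratio, and rapid exchange mixes the two pools, so moderate bleaching mainly costs brightness. At measurement, membrane pixels include adjacent cytoplasm, so complete release gives a ratio near one rather than an unlimited rise.

Recovery would require fresh binding domains. Oxidative damage is essentially irreversible, and synthesis and Venus maturation replace little of a 48-hour pool in 15 minutes.

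The ratio should therefore start well below one, rise sharply during illumination or by the first frames afterwards, and remain elevated, approaching one, for the full 15 minutes. Dark and illuminated Venus-PH controls should stay near their low baselines.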